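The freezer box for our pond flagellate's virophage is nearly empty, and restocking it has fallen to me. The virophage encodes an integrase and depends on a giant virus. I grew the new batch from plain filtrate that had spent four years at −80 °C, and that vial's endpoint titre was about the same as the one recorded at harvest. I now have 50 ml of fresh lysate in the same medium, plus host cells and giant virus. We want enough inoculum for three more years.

Endpoint titres come from diluting a sample, adding it to host cells with giant virus, and scoring the wells in which virophage multiplies. They therefore measure infectivity, whereas a direct genome count can include inactive particles.

That distinction decides my plan. Free mavirus-like particles reportedly become noninfectious when frozen, though little evidence has been given. With such a virophage, I would let it integrate into a host lacking inducible virophages and preserve cloned carrier cells. But my starting vial kept its infectious titre through four years in the freezer, which is longer than we need. Having an integrase does not change that, so I'll freeze filtrate as before.

1. I'll clear the debris and remove the giant virus with our established filtration procedure. To check removal, I'll add some filtrate to host cells alone and look for lysis or giant virus replication.
2. I'll titrate the fresh filtrate using tenfold dilutions in replicate wells containing host and giant virus. Wells without added virophage will be the negative controls, and a clear rise in virophage DNA will count as positive.
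3. At a dilution giving both positive and negative wells, I'll estimate infectious units per millilitre as −ln(f)/(v × d). Here f is the fraction of negative wells, v is the inoculum volume in millilitres, and d is the dilution expressed as a fraction.
4. I'll dispense 0.5 ml portions, label them with the date, passage and titre, and freeze them at −80 °C under the same conditions as the old batch. Some will go into a second freezer.
5. After a week, I'll thaw one and repeat the titration, keeping the remaining old vials until the new batch passes.
6. I'll confirm that our host and giant virus stocks are maintained too, and recheck one virophage vial each year.

Anyone who needs inoculum can then thaw a single tube and use it directly.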